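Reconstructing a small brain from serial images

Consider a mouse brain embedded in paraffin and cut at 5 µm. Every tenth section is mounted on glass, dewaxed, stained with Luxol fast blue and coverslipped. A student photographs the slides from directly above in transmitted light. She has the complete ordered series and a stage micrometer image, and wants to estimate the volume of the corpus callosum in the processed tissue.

Photography from above is appropriate here. Buried anatomy contaminates images when the subject is the translucent wax block itself, which calls for polarized imaging with the lamp a few degrees off Brewster's angle. These images show thin, dewaxed sections with no deeper tissue beneath them, so ordinary brightfield illumination is sufficient.

The student should keep exposure constant, correct uneven illumination, and calibrate the pixel size. She can then outline the corpus callosum on each slide and multiply the summed areas by the 50 µm sampling interval to estimate its volume.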